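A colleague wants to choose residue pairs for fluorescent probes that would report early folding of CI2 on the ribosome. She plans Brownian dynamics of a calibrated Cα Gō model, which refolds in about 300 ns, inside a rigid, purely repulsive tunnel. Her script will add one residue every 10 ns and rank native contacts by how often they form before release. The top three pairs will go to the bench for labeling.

The schedule needs changing before any pairs are ranked. At 10 ns per residue, this model acquires excess native contacts during synthesis, so her probes could target structure created by the simulation's pace. It is tempting to think that hurried growth can only reduce folding, but it can make even a protein that folds after release appear to start early. At 100 ns per residue the excess is gone, and further slowing changes essentially nothing. She should grow the chains at 100 ns and base any probe order on those trajectories.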